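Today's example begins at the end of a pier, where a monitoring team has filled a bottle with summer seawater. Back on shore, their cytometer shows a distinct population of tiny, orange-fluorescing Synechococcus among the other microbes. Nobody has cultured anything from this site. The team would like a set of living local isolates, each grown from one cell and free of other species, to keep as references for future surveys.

Your instinct may be to dilute until each tube holds one cell. Unfortunately, that cell often needs heterotrophs to survive. Bury the sample in soft agar instead, and colonies often come up dirty, probably because bacteria swim to them. What we want is helpers downstairs, cyanobacteria upstairs, and a porous floor between them.

Pass the water through a 0.8 µm filter and count by pigment and SYBR Green. Coastal water can yield colonies directly, though experience is limited and open-ocean water is untested. Raw seawater is mostly heterotrophs, so expect to replate, passaging your isolates during exponential growth until heterotrophs are under half, ideally under a tenth.

For downstairs, boil 0.3% low-melting-point agarose in sterile seawater. At 45 degrees, supply Pro99 nutrients, 1 mM fresh sodium sulfite, and 6 mM sodium bicarbonate. At 35, stir in mid-exponential Alteromonas from marine broth to 100,000 per mL. Pour 15–20 mL and wait at least ten minutes.

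Dilute your sample to 500, 250, and 125 Synechococcus per mL. Only now lay the floor, a 47 mm, 0.2 µm polyethersulfone membrane, and add twelve 10 µL drops. Leave it in the laminar flow hood for thirty to sixty minutes, until every drop has vanished. Why am I so insistent? Drying strands each contaminant where it landed.

Incubate sealed and upright, at light and temperature suited to the site, without heat from beneath. Run undiluted spots and pour plates separately, and switch helpers if only those grow.

After four to six weeks, compare colonies per drop with your inputs of 5, 2.5, and 1.25. A match supports single-cell origin, and a big deficit leaves it open.

Lift many well-separated colonies from the sparsest drops into 200 µL of medium. Put 20 µL into 180 µL of marine broth and watch three days for cloudiness. Stain those that pass, looking for cells without chlorophyll, and look again after scaling up. Anything contaminated goes onto a fresh membrane.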